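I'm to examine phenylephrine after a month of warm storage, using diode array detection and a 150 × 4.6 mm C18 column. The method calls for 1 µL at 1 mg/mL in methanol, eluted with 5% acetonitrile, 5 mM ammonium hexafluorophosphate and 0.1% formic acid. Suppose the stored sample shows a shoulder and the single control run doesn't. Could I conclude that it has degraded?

I'd be reading chemistry from peak shape, in a method where little counterion supports retention and the sample solvent doesn't match the eluent. Such methods can generate their own distortions, varying between runs, by a mechanism still unresolved.

Nicotine can do so at 5 mM hexafluorophosphate with 1 µL of methanol, not even a thousandth of the void volume. Phenylephrine is another small polar base, so I should check it. Otherwise I might declare a stable material degraded because two injections happened to differ.

I couldn't conclude anything yet. I'd inject both samples six times, then repeat at equal load in mobile phase, and again with 20 mM salt. An injection artefact should disappear, whereas a degradation product should recur consistently in the stored material. I'd also compare its UV spectrum with the parent's before calling it an impurity.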